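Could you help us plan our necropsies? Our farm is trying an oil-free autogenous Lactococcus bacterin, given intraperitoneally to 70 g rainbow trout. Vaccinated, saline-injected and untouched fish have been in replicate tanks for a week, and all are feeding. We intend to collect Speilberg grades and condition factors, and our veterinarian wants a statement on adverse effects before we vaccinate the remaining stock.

Your most useful change is to give pigmentation its own grade. Plain bacterin can leave pigment in trout without adhesions, and Speilberg registers pigment only at 5–6, so affected fish can look unharmed on paper.

1. Sample every group around weeks three and ten, because early reactions may subside.
2. Check for distension, then open the belly away from the injection site. Log fluid separately from vaccine residue. Fluid escapes the scores and can inflate condition factor, K = 100 × weight (g) / fork length (cm)³.
3. Keep Speilberg, but also rate adhesions and pigment independently: none (0), single (1), moderate (2) or extensive (3). Examine the fat underlying the puncture.
4. Preserve that site and its fat, plus heart, liver, spleen and anterior kidney, even when unremarkable. Request hematoxylin and eosin for inflammation and martius scarlet blue for fibrin. Red deposits inside vessels suggest thrombosis, although a vaccine cause is unproven, so check your controls.
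5. Compare scores within each date using Kruskal–Wallis and Dunn's tests, and give your veterinarian affected/examined counts for every finding.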